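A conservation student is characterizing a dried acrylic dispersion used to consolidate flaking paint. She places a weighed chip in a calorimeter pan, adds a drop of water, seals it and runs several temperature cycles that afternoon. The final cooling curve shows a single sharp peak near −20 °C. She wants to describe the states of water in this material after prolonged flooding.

Reporting this run could wrongly rule out freezing bound water and miss as much as half of all bound water.

**1. Why is one afternoon inadequate?**

Water probably needs days to penetrate the chip. Whatever remains outside freezes as free water, and a few temperature cycles cannot be trusted to drive it in.

**2. What should she do instead?**

She should keep a weighed dry chip under excess deionized water for seven days before sealing it in a hermetic pan. Using 5 °C/min between −60 and 60 °C, she heats, cools, heats and analyzes the following cooling curve. Each peak's heat divided by her stated crystallization enthalpy gives a water mass. Bound water equals wet mass minus dry mass minus the water freezing near −20 °C. Its freezable portion appears around −40 to −50 °C.

**3. Is seven days certain to suffice?**

No, because support comes from only a few acrylic formulations. She should weigh companion chips daily, look for a plateau, and soak longer before accepting an absent cold peak.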